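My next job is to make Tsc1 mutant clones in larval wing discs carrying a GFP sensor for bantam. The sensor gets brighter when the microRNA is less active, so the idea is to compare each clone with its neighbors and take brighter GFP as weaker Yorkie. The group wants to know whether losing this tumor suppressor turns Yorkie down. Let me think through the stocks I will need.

The sensor alone will not do. Losing Tsc1 drives TOR abnormally high, which reduces bantam activity even though Yorkie transcriptional reporters do not detectably move. Adding DIAP1 staining would only repeat the trap, since that protein drops too. I need fj-lacZ and 2B2C-lacZ, each imaged with the sensor in the same clones, plus Yorkie RNAi clones induced and raised on the same schedule to prove that each reporter can fall. I will say Yorkie is turned down only if reporters that pass that test also dim in the Tsc1 clones.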